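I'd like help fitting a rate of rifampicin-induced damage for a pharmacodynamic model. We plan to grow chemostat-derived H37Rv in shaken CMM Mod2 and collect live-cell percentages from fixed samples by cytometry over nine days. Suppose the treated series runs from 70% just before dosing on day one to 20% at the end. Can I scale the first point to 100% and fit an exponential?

Rescaling would hide a bad baseline. These cultures, when young, are about 90–95% calcein-only if you apply calcein violet-AM and Sytox green before fixing. Gate with unstained, young untreated and heat-killed cells, and investigate 70% by looking at gates, culture age, dye freshness and clumping.

Your slope would also include ageing, since untreated cells increasingly turn double-positive after about day four. Get the starting value to around 90%, then fit the ratio of treated to same-day untreated fractions, and take the model's killing rate from parallel colony counts.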